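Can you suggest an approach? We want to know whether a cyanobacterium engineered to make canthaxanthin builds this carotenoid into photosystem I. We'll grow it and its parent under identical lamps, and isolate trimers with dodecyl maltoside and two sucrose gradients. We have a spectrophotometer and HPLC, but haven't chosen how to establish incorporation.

Lighting can alter pigment content, but your shared lamps cover that.

The harder issue is reading incorporation from co-purification, which overcounts whenever outsiders follow the same route. Cell fractionators, for example, can mistake protein enclosed in small vesicles for free cytosolic protein because both stay in the supernatant. Canthaxanthin merely clinging to your trimers would register on both instruments, and you might claim binding sites that it never enters.

Loose carotenoid can survive two gradients unequally and imitate a genetic effect at 350–520 nm. I'd suspect canthaxanthin of doing likewise. Record the engineered-minus-parent spectrum, put both samples through a further 10–30% sucrose gradient in 0.05% dodecyl maltoside, and record it again with the same scaling. Loose pigment should dwindle while the red chlorophyll difference stays steady. Repeat if the signal is still falling. Treat only a stable remainder as potentially integral, and identify it by HPLC of the repurified trimers.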